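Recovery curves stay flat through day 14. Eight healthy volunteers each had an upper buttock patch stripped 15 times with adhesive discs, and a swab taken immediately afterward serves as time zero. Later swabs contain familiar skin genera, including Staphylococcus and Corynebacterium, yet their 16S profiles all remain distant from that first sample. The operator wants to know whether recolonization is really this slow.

Suspect the time-zero swab. Around 15 strips leave no detectable bacterial DNA at this site, so its reads may be mostly contaminants. Compare its 16S qPCR signal with blanks.

When repeating the experiment, collect the deep baseline at about 10 strips. Use individual patches on one buttock for 0, 5 and 10 strips. Reserve 15 strips for wounds on the other side, with an unsampled patch for every follow-up, since swabbing removes bacteria. Findings vary among labs and this limit may not apply to you, so test all four depths against blanks first.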